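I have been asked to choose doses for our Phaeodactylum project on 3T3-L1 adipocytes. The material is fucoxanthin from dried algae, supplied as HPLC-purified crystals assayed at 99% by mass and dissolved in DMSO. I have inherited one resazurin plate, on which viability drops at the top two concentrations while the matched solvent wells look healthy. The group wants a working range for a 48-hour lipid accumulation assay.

I should run an ordinary dilution series and work below the point where viability falls.

I did consider whether the damage might come from something carried along with the algae. That happens when dried biomass is homogenised directly, so that growth-medium residues dissolve into the lysate and make it seem more toxic. With such a powder, I would wash the whole cells in isotonic medium before breaking them. But my vial holds a chromatographically purified compound, 99% by mass. Cultivation residues were left behind during isolation, and there are no algal cells to wash. I can reasonably read the decline as a response to fucoxanthin.

I will make twofold dilutions spanning the last healthy dose and the first damaging one, keep DMSO constant, and expose the cells for the full 48 hours. Cell-free wells will show whether the pigment affects the readout, and I will look for precipitate. After repeating this on separate passages, I will set our top dose at about half the highest tolerated concentration.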